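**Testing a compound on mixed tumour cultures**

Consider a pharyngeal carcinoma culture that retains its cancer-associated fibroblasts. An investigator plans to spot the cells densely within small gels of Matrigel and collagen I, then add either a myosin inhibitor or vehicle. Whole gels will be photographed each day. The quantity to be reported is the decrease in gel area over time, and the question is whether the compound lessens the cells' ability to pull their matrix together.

The choice of matrix follows from what is being measured. When dense tumour and fibroblast spots are grown in small gels, added collagen causes contraction and eventual breakdown, usually at about five days. This spoils a week-long invasion assay, in which a shrinking gel can masquerade as a response to treatment. Such assays call for pure Matrigel, with invasion encouraged by equal parts of complete endothelial growth medium and fibroblast-conditioned medium.

Here, however, the reported quantity is the loss of gel area itself. Contraction is the signal, and a matrix chosen to stay unchanged would remove the very thing the inhibitor is meant to reduce. The conventional collagen-containing gel is therefore correct.

Cast all gels from one mixture at the same volume, and seed equal cell numbers. Photograph them at the start and then daily at a fixed magnification. For each gel, calculate percentage contraction as 100 × (starting area − current area) / starting area. Keep the collagen, and compare inhibitor with vehicle at matching times.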